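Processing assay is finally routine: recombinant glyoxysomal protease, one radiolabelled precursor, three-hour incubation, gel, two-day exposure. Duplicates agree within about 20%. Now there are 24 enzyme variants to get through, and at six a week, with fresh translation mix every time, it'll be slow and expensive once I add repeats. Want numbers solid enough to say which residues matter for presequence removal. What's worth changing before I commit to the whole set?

First check your precursor. If it's glyoxysomal malate dehydrogenase, you could be ranking general protease activity, because even unrelated proteases can cut it to mature size in vitro. Require wild type to process both thiolase and citrate synthase precursors, then screen with one of those. Bacterial enzyme may fail even with calcium and calmodulin. If so, compare variants by complementing an Arabidopsis deg15 knockout, retaining their targeting signal and blotting for both processing and variant protein.

If it passes, change the three-hour endpoint, because if wild type finishes early, a much slower variant could look normal. Run one wild-type time course and enzyme titration, then choose conditions giving under about 30% cleavage.

Fresh translation every time is unnecessary. Make one pooled batch, freeze single-use aliquots at minus 80 °C and check one against fresh material. Quantifying product as a fraction of product plus precursor, corrected for labelled residues lost, removes loading error. A phosphor screen should bring exposure down to overnight, and parallel gels would cover all 24 variants in one run.

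Screen everything at two time points on three separate days, with matched amounts of intact enzyme and wild-type and no-enzyme lanes on every gel, plus a catalytic serine mutant per run. With 20% scatter, that should resolve twofold effects. Only variants you want to make claims about need full time courses from independent preparations, with size exclusion or a thermal shift to check that they aren't simply misfolded.

If translation still costs too much, purified bacterial precursor and Coomassie gels would be cheaper. A quenched fluorescent peptide is worth developing for many more variants or kinetic constants, but it could report general proteolysis or miss residues that recognise the whole precursor.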